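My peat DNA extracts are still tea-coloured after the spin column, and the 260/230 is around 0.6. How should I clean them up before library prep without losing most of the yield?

The colour is almost certainly humic material, which binds silica alongside DNA, so repeating the same column rarely helps. I'd pass the extracts through a dedicated inhibitor removal column, such as Zymo OneStep PCR Inhibitor Removal, and follow with a bead cleanup. Try it on one expendable extract first.

- Load 50 to 100 µl onto the prepared column and keep the flow-through, which contains your DNA. Recovery is often around 80% or better, and you can use a second column if it is still brown.
- Add 0.8 to 1x AMPure or similar beads, bind for 5 to 10 minutes, and wash twice with fresh 80% ethanol. This removes guanidine salts, which also lower the 260/230.
- Air-dry only briefly, then elute in 25 to 30 µl of 10 mM Tris, pH 8, for 10 minutes at 37 °C. Keep the supernatants until you have confirmed recovery.

Measure yield by Qubit, since humics inflate NanoDrop readings. They can also quench fluorescence, so check two dilutions. Don't keep cleaning just to reach a 260/230 of 2, because the ratio is unreliable below about 20 ng/µl and each round costs DNA. A better test is 16S qPCR on neat and 1:10 extract. Clean DNA gives a gap of about 3.3 cycles, and a clearly smaller gap means inhibition remains.

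If that happens, you have a few good options:

- Dilution is easiest when you have DNA to spare, since many library kits accept 1 to 10 ng with a few more PCR cycles.
- DNeasy PowerClean Pro handles stubborn colour well, though it usually loses more DNA.
- Gel purification suits the worst samples, because humics run ahead of genomic DNA, but expect to lose up to half.

Ethanol precipitation alone won't do much, as humics come down too. If you end up re-extracting, use PowerSoil Pro with only about 0.1 g of peat per tube and pool replicates. Have one or two test libraries made before committing the whole set.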